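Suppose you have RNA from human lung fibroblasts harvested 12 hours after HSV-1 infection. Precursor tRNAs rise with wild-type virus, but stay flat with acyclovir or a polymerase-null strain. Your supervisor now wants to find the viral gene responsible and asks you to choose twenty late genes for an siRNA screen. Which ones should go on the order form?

Hold the order. Choosing late genes assumes that replication is required, but both blocks also sharply lower total viral RNA, which might itself explain the loss. First test an ICP4 mutant, which cannot replicate yet overproduces immediate-early transcripts. Add spike-ins to equal total RNA before ribosomal depletion, and compare viral reads per million spike-in reads across all conditions. If the mutant induces precursors in two assays, with no genome amplification by qPCR, replication is dispensable, and a screen confined to late genes could miss the cause entirely.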